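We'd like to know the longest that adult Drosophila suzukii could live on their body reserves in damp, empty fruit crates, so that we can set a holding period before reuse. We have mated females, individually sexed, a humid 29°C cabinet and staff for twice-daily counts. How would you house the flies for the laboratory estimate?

Sex differences often blur these curves, but yours will be all female. The catch in seeking a maximum is that the test environment may impose its own limit. Foodless housing alters more than calories, so animals may die while they still have fuel.

D. melanogaster on phosphate-buffered saline agar can die days earlier than on the holidic diet's mineral base, where survival extends to about ten days at best at 29°C. This is unexplained and thinly documented. I can only suspect it in suzukii, but it would make your holding period too short.

Prepare 2% agar with just the published holidic salts, trace metals and buffer. Test it alongside saline agar, water agar and pH-matched base lacking acetic acid, a minor calorie source. Put 15 females in each vial, renew vials every second day, and continue until all have died. Base your estimate on the longest calorie-free survival, and repeat at your storeroom's temperature before fixing the period.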